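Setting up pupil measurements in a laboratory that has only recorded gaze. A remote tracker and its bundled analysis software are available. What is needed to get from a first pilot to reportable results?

Your tracker will probably do, provided it exports pupil size with timestamps and event markers. Check whether it reports diameter or area, and in what units. Add a chin rest, a lux meter and steady, moderate lighting without daylight. Match stimulus luminance and keep fixation central, since gaze angle changes apparent pupil size.

Pilot on about five people. A bright screen should produce an obvious constriction starting within roughly 200 to 300 ms, and remembering seven digits should give a dilation of a few tenths of a millimetre. For a cognitive study, start with 30 to 40 trials per condition, allowing about three seconds for the response and several more for recovery. Within-person studies often use 20 to 40 participants, but calculate power for your smallest effect of interest.

Use the bundled software for inspection, and a script for reproducible processing, such as PupillometryR or gazeR in R. Remove blinks with 100 to 150 ms margins, interpolate gaps under 500 ms, low-pass filter near 4 Hz and subtract a 500 ms prestimulus baseline. Drop trials with over 25% missing or a poorly recorded baseline. Count missing samples, including blinks, in the analyzed eye before interpolating. If your tracker is an SMI, its tracking ratio can't replace this count, because long dropouts can be labeled as blinks without lowering it. Light reflex timing needs gentler filtering and preferably at least 120 Hz sampling.

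Fix these rules before the main study, then compare mean dilation in a preset window, or use cluster permutation tests if timing is unknown. Report equipment, lighting, processing, the percentage of valid pupil samples, exclusions per condition, and traces and effects with confidence intervals.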